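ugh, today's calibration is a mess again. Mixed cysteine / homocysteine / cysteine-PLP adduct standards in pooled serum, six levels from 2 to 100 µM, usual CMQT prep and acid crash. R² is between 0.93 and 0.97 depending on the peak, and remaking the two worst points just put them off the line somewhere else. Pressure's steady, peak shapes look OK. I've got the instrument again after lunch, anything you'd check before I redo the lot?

Before remaking anything, inject one mid-level vial five times. Remade points landing somewhere new suggests random prep error, and this rules the injector in or out. Meanwhile, prepare that level five times separately. Judge both by the thiols, because leftover CMQT keeps labelling the adduct for about five hours after acidification.

- If only the separate preps scatter (above about 5%), suspect the crash or pipetting first. Vortex immediately on adding acid, spin ten minutes at 12,000 g and avoid the pellet. Reverse pipette the serum and use equal spike volumes of at least 10 µL.
- If that doesn't tighten them, try fresh reductant and CMQT, check the pH in the actual mixture, and time every tube identically.
- If reinjections jump by more than about 2%, purge the injector and check vial fill depth. A steady fall suggests instability, but a rising adduct peak is expected.

This morning's data can help too: all three peaks off in the same direction within a tube points to volume error, while independent scatter points to chemistry.

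For the redo, hold acidified standards and samples five hours at room temperature before spinning, without chilling. The labelled adduct then lasts about two days, so run overnight or tomorrow, reinjecting one vial to confirm the plateau. Calibrate the adduct separately, freshly dissolved and shielded from light, because before labelling it can release cysteine and its PLP can bind homocysteine. Include unspiked serum and don't force zero. If you reduce, serum's own 200 to 300 µM cysteine swamps your low spikes, so use roughly 50 to 400 µM additions. If time runs short, a thiol curve in buffer will show whether serum is the problem.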